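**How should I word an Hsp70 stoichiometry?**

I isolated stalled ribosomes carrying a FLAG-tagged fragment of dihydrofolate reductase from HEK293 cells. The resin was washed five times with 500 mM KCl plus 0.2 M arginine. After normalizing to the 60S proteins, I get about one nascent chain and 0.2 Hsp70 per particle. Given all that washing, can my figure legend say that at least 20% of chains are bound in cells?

**Best answer:** First find out what Hsp70 is touching, using crosslinking mass spectrometry searched against the chain, all ribosomal proteins and co-purifying factors. Your wash can remove the 40S and may create Hsp70 sites on interface proteins such as eL24, so 20% is no safe minimum.

Also check your table for small-subunit depletion, and repeat the purification with shorter and longer fragments. If the 40S is gone, occupancy stays flat and Hsp70 links only to the ribosome while the chain links elsewhere, write "probable ribosome-associated background". Missing links cannot exclude binding, and cellular engagement needs a gentler preparation.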